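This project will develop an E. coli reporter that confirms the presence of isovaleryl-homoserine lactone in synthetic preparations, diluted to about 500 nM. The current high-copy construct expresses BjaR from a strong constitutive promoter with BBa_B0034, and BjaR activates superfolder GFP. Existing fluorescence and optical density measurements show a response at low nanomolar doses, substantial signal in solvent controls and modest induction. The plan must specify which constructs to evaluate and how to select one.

Reduce BjaR translation roughly a hundredfold at the outset by substituting BBa_B0033 for BBa_B0034. The present design probably supplies a large surplus of activator, which drives ligand-free transcription and can suppress induced output. A deep cut may lower leak up to about tenfold while raising the plateau a few-fold. A modest cut may leave the surplus intact, and extra inducer cannot lower the baseline.

**Attribution.** We will measure a bjaR knockout without inducer. Loss of background will support proceeding. Persistent background will redirect work to the reporter promoter or readthrough.

**Constructs.** We will compare the parent, the B0033 version and a still weaker version with an inefficient non-canonical start codon. Reporter translation will remain strong and identical.

**Model.** Each construct will be titrated from zero to saturation. Background-corrected fluorescence per optical density will be fitted to S = b + (a − b)c^h/(EC50^h + c^h), with concentration c, baseline b, plateau a, half-maximal concentration EC50 and Hill coefficient h. We will report a and b separately because they can shift in opposite directions.

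**Selection.** We will maximize S(500 nM)/b, requiring EC50 × 19^(1/h) ≤ 500 nM to retain 95% of the response. At h = 1, this allows an EC50 of about 26 nM. A higher EC50 is the expected first cost and is acceptable within that limit. Weakening will end when the limit is crossed or the ratio stops improving. Any later need for trace detection will be addressed separately with the sensitizing S107R substitution.

**Validation.** Ratios will be flagged as unreliable wherever baseline cannot be distinguished from autofluorescence. Any start-codon mutant recovered by screening will be checked against a weak ribosome-binding site construct.

**Limits.** Translation strengths are nominal, and support is narrow beyond high-copy BjaR in one E. coli strain. Our titrations will establish the gain in this host.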